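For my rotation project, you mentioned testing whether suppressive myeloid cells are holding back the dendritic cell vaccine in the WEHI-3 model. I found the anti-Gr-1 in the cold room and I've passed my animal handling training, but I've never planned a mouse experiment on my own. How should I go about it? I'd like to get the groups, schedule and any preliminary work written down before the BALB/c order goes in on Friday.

Start with a small depletion pilot, and order only those mice on Friday. First confirm that your animal protocol covers the work, the cells are pathogen tested, and the antibody is in vivo grade, azide free and plentiful enough.

Before ordering, stain your WEHI-3 with the depleting clone, using Fc block, viability dye, an isotype and splenocytes as a positive control. It is myelomonocytic and may carry Gr-1, so direct killing could mimic relief of suppression. If positive, use a target knockout or negative line, since an antibody-only group can't reliably correct for this.

Order about twelve females aged 6 to 8 weeks and allow a week to acclimatize. Use the lab's WEHI-3 dose and route, or start around a million cells subcutaneously. Once tumors are palpable, give six mice anti-Gr-1 (RB6-8C5) and six rat IgG2b, at 200 µg intraperitoneally every three days. Examine blood, spleen and tumor in half after 24 hours and the rest after ten days, since rebound is common. The antibody masks Gr-1 and Ly6G staining, so use CD11b, Ly6C and side scatter. Restain WEHI-3 from the isotype tumors, gating out host cells, because expression can change in vivo.

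If it stays negative, run the main experiment with four groups of eight to ten: isotype, anti-Gr-1, vaccine plus isotype, and vaccine plus anti-Gr-1. A reasonable schedule is tumor on day 0, antibody from day 6, and a million antigen-loaded, matured DCs on days 7 and 14. Start marrow cultures eight days before each vaccination.

Randomize before treatment, measure blind three times weekly, and write down humane endpoints. You're looking for a larger vaccine benefit with depletion than without. If you see it, follow up with anti-Ly6G, since anti-Gr-1 also hits monocytes and some CD8 cells.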